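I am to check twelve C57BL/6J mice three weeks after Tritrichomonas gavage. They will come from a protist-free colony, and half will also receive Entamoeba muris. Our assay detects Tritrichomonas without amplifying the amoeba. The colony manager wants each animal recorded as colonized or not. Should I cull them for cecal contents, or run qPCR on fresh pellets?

Cross-reaction is the obvious worry, but the assay ignores the amoeba. More interesting is that pellets would use what is shed to describe what stays behind. That can conceal a partial decline, probably because organisms in mucus are underrepresented. During co-infection, cecal Tritrichomonas can fall while fecal copies hold, so a weaker tuft response gets wrongly blamed on suppression.

That mistake requires comparing amounts, though, and my record has only a yes or no. A mouse with a reduced population is still colonized, and feces serve well for confirming that. I'll choose pellets and keep the animals alive. I'll bead-beat each sample before and after five minutes at 95°C, run the ribosomal DNA assay with its usual controls, and enter the calls.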